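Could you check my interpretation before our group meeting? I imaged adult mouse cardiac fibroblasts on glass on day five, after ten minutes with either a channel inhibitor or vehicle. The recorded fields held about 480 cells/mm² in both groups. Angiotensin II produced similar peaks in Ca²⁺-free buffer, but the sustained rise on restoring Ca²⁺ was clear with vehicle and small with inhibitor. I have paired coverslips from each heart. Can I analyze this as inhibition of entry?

Most people would start by comparing the rise after Ca²⁺ readdition between paired coverslips, and that is the right analysis here.

Weak entry can mislead when these fibroblasts have spent several days growing sparsely, because they become myofibroblast-like and can lose the response without any drug. Your fields are equally dense and comfortably above the working target of about 300 cells/mm². The vehicle cells show entry, and ten minutes is too short to create a growth difference. You have no need to change your plating.

Subtract background, then measure each cell's release peak from its resting baseline. Measure entry from the level immediately before Ca²⁺ returns, using the same time window throughout. Average the cells on each coverslip, and calculate one value per treatment for each heart. Run a paired comparison with hearts as the replicates, and plot release beside entry with confidence intervals.

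If the difference holds across hearts, report that the inhibitor reduces angiotensin II-evoked entry. Attributing that effect to a particular channel depends on the inhibitor's selectivity.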